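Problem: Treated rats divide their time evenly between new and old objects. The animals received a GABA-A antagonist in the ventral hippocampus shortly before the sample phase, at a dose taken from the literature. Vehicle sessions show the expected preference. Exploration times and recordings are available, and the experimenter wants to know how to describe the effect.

Such data can arise when a rat forgets, but also when it samples poorly or has seizure activity during the task. Ventral picrotoxin at a nominally subconvulsive 150 ng per side, or even 100 ng, can cause shaking in most animals and cut sampling, with no added stressor. A preference score cannot separate these explanations.

Review each recording for wet dog shakes, facial twitches, wild running, clonus and postural loss. Apply preset exclusions for convulsions or less than 5 seconds of exploration in either phase, but tabulate signs for all animals. Compare sampling time and line crossings across treatments, and see whether poor discrimination accompanies the milder signs. If either confound is present, describe impaired novelty preference, state the confound, and pilot a lower dose. Clean video still leaves nonconvulsive seizures possible.

To ask whether the region is needed, add counterbalanced muscimol sessions, even at short delays. Silencing the dorsal hippocampus can disrupt recognition after just one minute.

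Laboratories disagree on these effects, so verify them in your own colony.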